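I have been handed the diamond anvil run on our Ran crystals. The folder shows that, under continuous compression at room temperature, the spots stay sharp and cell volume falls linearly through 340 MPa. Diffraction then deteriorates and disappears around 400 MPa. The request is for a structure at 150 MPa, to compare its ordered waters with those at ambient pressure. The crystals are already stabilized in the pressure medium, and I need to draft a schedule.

My first question is whether anything here needs a long wait. It might if I had to get through the collapse near 400 MPa. Driving a crystal quickly across a conformational transition may leave its molecules in mixed states, and a night spent well below that point can let it diffract higher up.

But I am only going to 150 MPa. That is less than half the pressure up to which these crystals remain sharp and shrink linearly. I will never approach the troublesome region, so an overnight hold would use time without solving anything. An ordinary ramp is right.

I will load a crystal, take a test image, and raise the pressure steadily to the target. Once repeated pressure readings and cell dimensions agree, I will collect the full set and read the pressure again afterward. The volume should land on the existing line.

I also need ambient data in the same medium, at comparable resolution, so that differences in solvent or data quality do not masquerade as pressure effects on the waters. I will book a normal shift.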